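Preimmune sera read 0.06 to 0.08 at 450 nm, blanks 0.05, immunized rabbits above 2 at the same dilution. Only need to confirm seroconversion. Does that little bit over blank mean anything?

No, that is normal background. Serum usually adds 0.01 to 0.03 over the blank because a little rabbit IgG sticks to the well nonspecifically. With immunized sera above 2 at the same dilution, your rabbits have clearly seroconverted, and you don't need to repeat anything.

For your records, report each rabbit's preimmune and immune readings with the dilution. If you want a formal cutoff, the preimmune mean plus three standard deviations is common, or twice the preimmune reading if you have only a few rabbits. Yours pass either easily.

Readings above 2 may be near saturation, so run serial dilutions if you later want to pick the best responder. Keep some preimmune serum frozen, since it is your best negative control for blots or staining.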